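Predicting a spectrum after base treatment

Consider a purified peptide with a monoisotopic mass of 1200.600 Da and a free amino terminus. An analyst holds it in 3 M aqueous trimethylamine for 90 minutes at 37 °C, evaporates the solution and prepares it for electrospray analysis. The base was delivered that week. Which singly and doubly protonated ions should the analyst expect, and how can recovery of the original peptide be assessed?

A hasty answer gives only m/z 1201.607 and 601.307, treating all the peptide as unchanged. Trimethylamine, including new or distilled material, can contain formaldehyde. This condenses with the amino terminus and releases water, for a net gain of 12.000 Da. The corresponding aldehydes in triethylamine and tripropylamine add 26.016 and 40.031 Da.

Each adduct lies at the parent m/z plus the shift divided by the charge, so the analyst should also look at 1213.607 and 607.307. Accurate mass confirms the added carbon, and an N-terminal site moves the b series while sparing the y series.

To preserve the peptide, the aldehyde must be consumed beforehand. Add n-propylamine at 7–9 mol% of the trimethylamine, here 210–270 mM, and allow 20 minutes at room temperature before introducing the sample. Assess recovery against a base-free control and an untreated-base sample, of which only the latter should show adduct.

Few peptides have been examined, and the condensation can reverse during workup, so the adduct's abundance must be measured directly.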